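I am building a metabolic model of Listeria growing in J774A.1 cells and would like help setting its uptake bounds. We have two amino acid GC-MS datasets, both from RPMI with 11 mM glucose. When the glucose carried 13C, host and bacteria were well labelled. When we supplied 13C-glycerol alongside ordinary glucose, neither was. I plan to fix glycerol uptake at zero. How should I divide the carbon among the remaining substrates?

A zero bound could wrongly assign glycerol's carbon to other substrates throughout your model. Your blank host fraction suggests that the tracer never arrived. Glucose can suppress glycerol labelling in these cultures at under a quarter of your concentration, and successful glucose labelling says nothing about glycerol delivery.

Leave the bound open and collect new data. Raise the macrophages in normal RPMI, rinse at infection, and from then on use only glucose-free RPMI with 2 mM glutamine and 20 mM [U-13C3]glycerol. Harvest around six hours later, since a short exposure is what protects the host. Keep a glucose-plus-tracer arm for viability and bacterial counts. It also checks the interference, which is only thinly documented.

After natural abundance correction, compute each fraction's percentage excess as 100 × Σ(i × fᵢ)/n, with fᵢ the share of molecules having i of n carbons labelled. If bacteria clearly exceed host, retain the uptake reaction. Do not transfer its magnitude to your glucose-fed model, because withdrawal may increase glycerol use and unlabelled host glycerol goes undetected.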